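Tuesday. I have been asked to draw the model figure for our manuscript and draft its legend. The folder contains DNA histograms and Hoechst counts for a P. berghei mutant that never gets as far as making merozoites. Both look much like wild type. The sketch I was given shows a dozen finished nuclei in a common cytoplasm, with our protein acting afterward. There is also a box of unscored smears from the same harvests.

One Plasmodium nucleus can hold several DNA foci, because chromosomes segregate inside an intact envelope. The last division comes with segmentation, which this mutant never achieves, so I cannot draw twelve envelopes from twelve spots. I will count Giemsa nuclei on those smears, relabel the existing numbers "Hoechst foci", and compare each with wild type using identical bins. Segmented controls should roughly agree across stains. If mutants often exceed ten foci but rarely ten nuclei, our protein may act earlier than sketched. Giemsa can blur neighbors together, so my outlines stay dashed until we image envelopes.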